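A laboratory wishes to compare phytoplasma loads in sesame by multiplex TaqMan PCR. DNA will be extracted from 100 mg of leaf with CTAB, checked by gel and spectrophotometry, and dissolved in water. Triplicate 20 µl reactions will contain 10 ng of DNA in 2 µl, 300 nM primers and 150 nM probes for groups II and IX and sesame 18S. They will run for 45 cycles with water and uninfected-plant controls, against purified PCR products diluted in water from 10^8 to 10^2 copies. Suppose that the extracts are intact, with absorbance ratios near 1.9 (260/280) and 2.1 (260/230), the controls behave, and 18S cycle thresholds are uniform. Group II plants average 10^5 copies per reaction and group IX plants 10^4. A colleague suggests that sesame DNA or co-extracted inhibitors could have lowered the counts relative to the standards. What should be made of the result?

My standards are clean amplicons in water, whereas my samples contain plant DNA and whatever survived CTAB extraction, so the colleague's mechanism is possible. To create a tenfold gap, however, it would have to delay group IX by about 3.3 cycles more than group II. Suppression shared by both would lower the absolute counts and leave the ratio largely intact.

How much suppression would I expect? Ten nanograms in 20 µl is a light DNA load, far below the amounts that usually interfere. The absorbance ratios give no sign of substantial carry-over, and the uniform 18S thresholds argue directly against one set of extracts being more inhibitory. They would not reveal identical inhibition everywhere, but with so little clean extract I would expect that to be small.

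I also wonder about competition from 18S, which is abundant and amplifies in the samples but not in a phytoplasma-only standard. That could affect the scarcer target more. Still, 10^4 copies is a strong input, a hundred times the lowest standard, and each target has its own primers and probe. Competition tends to lower the late plateau and compromise targets near the detection limit. A differential shift of over three cycles seems unlikely here, particularly if the group IX curves rise normally. Since each group is read against its own standard, differences in probe brightness and primer efficiency are largely accounted for.

I would accept the result: group II plants carry about ten times as many phytoplasma target copies per unit of leaf DNA as group IX plants, roughly 10^4 versus 10^3 per nanogram. Inhibition is an unlikely explanation. Spiking standards into uninfected sesame DNA would refine the absolute counts if those matter, but I would not hold up the comparison for it.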